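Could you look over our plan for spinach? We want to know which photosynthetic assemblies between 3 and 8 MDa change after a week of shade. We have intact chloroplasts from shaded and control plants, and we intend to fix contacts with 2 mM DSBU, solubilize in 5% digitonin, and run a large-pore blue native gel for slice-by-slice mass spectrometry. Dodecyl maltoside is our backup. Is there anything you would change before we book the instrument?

I would change the detergent to SDS. Cross-linked chloroplasts largely resist digitonin, and dodecyl maltoside releases little above 2 MDa, so both would miss much of your target range. The covalent links can hold the assemblies together during a harsher extraction.

1. Treat chloroplasts at 0.3 µg chlorophyll per µL with 1 mM DSBU (10% DMSO final) for two hours at room temperature.
2. Add one volume of 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA.
3. After 20 minutes at room temperature, spin for two minutes at 20,000 × g.
4. Load 20 µg chlorophyll equivalents on your large-pore gel. Omit all Coomassie and put 0.1% SDS in the cathode buffer.
5. Ramp to 100 V over 45 minutes, then to 460 V over 18 hours.

Support for this is limited to Arabidopsis, so first compare detergents on spinach, using summed iBAQ and cross-link counts per slice. Include an SDS lane without DSBU to confirm that large species depend on cross-linking, and report masses as apparent.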